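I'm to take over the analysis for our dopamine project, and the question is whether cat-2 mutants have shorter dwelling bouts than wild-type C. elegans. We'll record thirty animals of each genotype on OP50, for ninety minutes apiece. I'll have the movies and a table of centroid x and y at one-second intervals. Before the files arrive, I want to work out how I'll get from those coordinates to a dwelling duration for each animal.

Bout length is my whole readout, so the emission in my hidden Markov model matters most. People who work with these tracks find that Gaussians give states lasting mere seconds. Stray extreme frames might be why, but that remains unproven. I'll use Student's t with three degrees of freedom, following a procedure that works on mutants as well as wild type.

First I need features. From consecutive velocities, I'll mark r = 1 if v₁·v₂ < 0, and r = 0 otherwise. Acceleration is (v₂−v₁)/Δt and travel direction comes from v₁+v₂, with sum and difference exchanged for reversals. That spares me turning angles, which scatter when worms move slowly. My vector x will hold speed, acceleration magnitude and radial acceleration, each passed through asinh(value/scale), with scales of about 1 µm/s and 1 µm/s².

Each state gets a mean μ, covariance C and reversal probability p. Writing q = (x−μ)ᵀC⁻¹(x−μ), my likelihood is proportional to pʳ(1−p)¹⁻ʳ|C|^(−1/2)(1+q)^(−3). I'll pin the radial component's mean, and its correlations with the others, at zero.

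Next I'll fix the switching probability near Δt/τ, with τ = 86,400 s. A day looks odd, but it only sets the penalty, and I should get bouts of a minute or two. If I needed faster changes, 300 s would give about half a minute. Both genotypes must get the same τ.

I'll start with one state and build up to three, each time duplicating the fastest and nudging its mean speed upward. After each split I'll run forward-backward to convergence, updating p, μ and C while transitions stay fixed and C stays pooled. Then I'll lift both restrictions for a single pass. I'll keep whichever fit has the greatest excess entropy, meaning the entropy of overall occupancy minus the average per-frame state entropy.

Last, I'll watch switches in movies of both genotypes and identify the dwelling state. Then I'll calculate each animal's mean dwelling bout length and compare cat-2 with wild type.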